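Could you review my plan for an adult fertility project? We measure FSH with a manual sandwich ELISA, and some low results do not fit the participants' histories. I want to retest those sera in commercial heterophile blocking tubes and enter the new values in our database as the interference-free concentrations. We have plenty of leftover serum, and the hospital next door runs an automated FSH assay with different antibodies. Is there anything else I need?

You first need to establish that the tubes do not raise results in your ELISA. Scantibodies tubes produce false increases on the Beckman DxI 800 LH assay in a substantial minority of children's sera with questionable readings. Some reach ten to forty times the original value, although the treated sera hardly change on the Roche Cobas e601. Whether your adult FSH samples will do anything similar is a question for your own bench, and simply substituting the new values would skip it.

1. Read the kit insert. If it lists anti-mouse components and your blocker is mouse-derived, I would try the hospital's assay before depending on the tubes.
2. Select 12 to 15 leftover sera with low FSH, including some that raise no clinical concern. You need a panel because one well-behaved control says little about the next serum.
3. Divide each between a blocking tube and a plain tube. Leave both for one hour under identical conditions and measure them on the same plate.
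4. Divide each blocked result by its plain-tube partner, and repeat any pair with a ratio of two or more. If even one repeatably doubles only with blocker, stop regarding blocked results as corrected and use the hospital's platform.
5. If the panel is clean, proceed, but still withhold every participant result that increases until the hospital's assay confirms it.
6. For those comparisons, measure untreated and treated portions by both methods. Allow for their usual offset and inspect each participant separately, because a group test can look reassuring despite huge individual discrepancies.
7. Read a high ELISA value that falls into agreement as support for successful blocking. If untreated results remain discordant, ask the manufacturer to investigate, including for interference with alkaline phosphatase if that is your label.

Keep the original results in the database, and refuse any replacement that has risen well above the hospital's readings.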